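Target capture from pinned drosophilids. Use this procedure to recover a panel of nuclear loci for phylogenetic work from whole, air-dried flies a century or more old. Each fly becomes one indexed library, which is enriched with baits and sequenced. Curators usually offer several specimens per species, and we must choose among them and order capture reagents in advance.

1. Pick males where they are the smaller sex and either would answer the question. Baits can only retrieve molecules that survived, and survival seems to matter more than body mass. About 1 mg of fly is enough, while the more tempting large females may have decayed longer before drying. Allow for half depth at X-linked targets.

2. Order spare reactions chiefly for females. Count one for every two or three females and one for every ten males, because that is roughly where weak libraries are expected. These are starting guesses borrowed from whole-genome work.

3. Digest intact flies with proteinase K in lysis buffer for two hours at 56°C without agitation, which spares the voucher.

4. Skim-sequence before enrichment. Findings differ among labs, so check insert length, mapping and duplication by sex within each species and collection, then reassign the spares.

5. Repeat capture or add reads only when unique molecules remain, since neither restores lost DNA.

6. Drop the preference for males with legs, much larger insects, or frozen, ethanol-stored or rapidly dried samples, where it cannot be assumed.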